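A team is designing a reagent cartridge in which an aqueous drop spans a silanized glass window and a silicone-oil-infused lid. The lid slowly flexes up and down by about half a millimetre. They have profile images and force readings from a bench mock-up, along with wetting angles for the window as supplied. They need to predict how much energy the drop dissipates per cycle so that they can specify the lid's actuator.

**Which window angles belong in the energy estimate?**

Use those measured throughout the assembled cycle. Oil can travel over the drop and collect in a pinning ridge on the window. Its angle range may then roughly double and lose its advancing and receding plateaus. Borrowing dry values, or treating the window as lubricated, would give the wrong force loop.

**Does a nearly stationary edge on the window mean that little is changing there?**

No. The lid's contact line does almost all the sliding, while the window's angle drops as the gap opens and recovers as it closes. Track radius and angle at both surfaces.

**How should the team obtain and check the energy?**

They should measure the oil-cloaked tension γ by pendant drop and evaluate F = −2πγR sin θ + πR²γ(1/R₁ + 1/R₂), using one plate's angle, contact radius and signed curvature radii. The area enclosed by force against gap is the loss, which they should compare with the sensor's loop. Because few materials have been examined, they should also check whether oil widens a sessile drop's angle range on their window.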